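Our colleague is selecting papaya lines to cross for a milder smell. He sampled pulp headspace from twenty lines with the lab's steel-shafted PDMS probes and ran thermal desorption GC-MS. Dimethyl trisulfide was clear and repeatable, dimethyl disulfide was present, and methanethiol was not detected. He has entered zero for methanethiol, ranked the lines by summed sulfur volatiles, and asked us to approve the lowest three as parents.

Approving this ranking could put a thiol-rich line into the crossing program. Probes built on steel can return nothing for methanethiol even at hundreds of µg/kg, so his zeros do not establish absence. His trisulfide signals may also be inflated, perhaps severalfold. Oxidation on the metal is a possible but unconfirmed cause, and switching to a carbon-containing probe is not a dependable fix.

He should rerun the pulp with a thin SPME film alongside one PDMS stir bar with a glass jacket. Both belong in the still headspace of a sealed 20 mL vial holding 3 g of pulp and internal standard. Extraction takes 150 minutes at 40 °C, followed by joint splitless desorption at 240 °C. A second bar is unlikely to help.

Findings from different labs conflict, so he should first compare both samplers on papaya spiked solely with methanethiol at around 10 µg/kg, tracking all three peaks. He should then rank by concentrations calibrated in pulp. Summed peak areas would still bury methanethiol, whose response is up to a hundred times weaker.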